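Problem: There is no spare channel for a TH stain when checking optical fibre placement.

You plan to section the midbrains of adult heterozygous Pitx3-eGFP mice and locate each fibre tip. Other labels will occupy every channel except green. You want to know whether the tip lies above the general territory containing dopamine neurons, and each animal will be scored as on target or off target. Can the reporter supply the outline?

Answer: Yes. In adult midbrain sections, virtually every TH-positive dopamine neuron carries this reporter, so it gives the inclusive outline you need.

GFP alone causes trouble when cells are dissociated with papain, sorted, and then pooled as dopamine neurons or counted as a census. Cells low in dopamine transporter can form over half of the sequenced sample, against an estimated tenth in tissue, and around half of the sorted ones lack dopamine markers. Your score depends only on where a territory lies in a section. Some green cells there will be TH-negative, but placement does not require every labelled cell to be dopaminergic.

Action: Find the section containing the deepest point of the fibre track. Image the green channel with enough surrounding anatomy to match an atlas level, outline the labelled cell group, and measure its distance from the tip. Apply the same placement criterion to every animal, and score them using GFP alone.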